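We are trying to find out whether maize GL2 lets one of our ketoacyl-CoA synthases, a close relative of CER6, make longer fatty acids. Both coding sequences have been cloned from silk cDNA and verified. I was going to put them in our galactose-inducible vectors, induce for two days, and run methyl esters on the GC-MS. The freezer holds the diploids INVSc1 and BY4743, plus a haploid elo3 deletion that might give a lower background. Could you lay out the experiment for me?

Change the expression conditions before you clone. After 48 hours under GAL1, a maize pair may roughly double the very long chain fatty acids yet stop at 28:0, the host's own limit, even though it can make 30:0. You could wrongly decide that GL2 affects only quantity.

1. Put each gene behind the constitutive GPD (TDH3) promoter, on high-copy plasmids with different markers. URA3 and LEU2 suit both your diploids.

2. Transform INVSc1, whose native elongase is intact. Leave the elo3 haploid aside, because such hosts can fail to show extension even when the genes are expressed. Whether the deletion or the ploidy is responsible is unresolved.

3. Prepare four combinations: empty vectors, synthase alone, GL2 alone and the pair. Take three independent transformants of each.

4. Grow them in selective glucose medium at 30°C for 72 hours. Adopt the promoter, sugar and duration together, since their separate contributions are unknown. This is the most important part of the plan.

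5. Add an internal standard and prepare methyl esters. Use dilute standards to verify that your GC-MS detects traces of 30:0 and longer products.

6. Record total amount and maximum length separately. Extension is supported if the pair makes a longer product missing from every control.

7. Repeat in BY4743.

8. If only the amount rises, regard the ceiling as provisional. Compare GAL1 on galactose with GPD on each sugar, harvesting at 48 and 72 hours, and report the promoter, medium, time and host with every result.

GPD is a sensible start for maize proteins, though Arabidopsis pairs can work with galactose induction. A positive result may depend on yeast components and will not prove direct binding. Yeast may also stop near 30 carbons while maize reaches about 34, so check your conclusion against plant mutants or complementation.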